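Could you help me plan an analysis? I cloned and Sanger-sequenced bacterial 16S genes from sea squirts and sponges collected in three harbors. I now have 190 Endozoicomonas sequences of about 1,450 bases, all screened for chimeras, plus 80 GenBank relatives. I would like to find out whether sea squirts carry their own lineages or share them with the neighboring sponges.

Most people would put everything into one tree and trust the bootstraps. However, Endozoicomonas can carry divergent 16S copies, so a well-supported "sea squirt clade" might just be a copy type. Compare copies within complete genomes and find the distinguishing blocks that recur across strains. Use those to type your clones and all 80 references, leaving out doubtful cases. Realign each type separately, then run parsimony, maximum likelihood, and Bayesian inference. Even now, around two-thirds of splits may conflict. Take the strict consensus, and look for sea squirt lineages only there.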